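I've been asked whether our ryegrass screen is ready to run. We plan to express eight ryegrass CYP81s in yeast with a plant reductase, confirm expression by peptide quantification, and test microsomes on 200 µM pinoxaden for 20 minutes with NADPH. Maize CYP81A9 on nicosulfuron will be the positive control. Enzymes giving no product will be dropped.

Every rejection would rest on one kind of assay, shown to work only on another compound. An assay can reveal one reaction and hide the next, so that control can succeed while my test fails.

Some wheat CYP81s give nothing from pinoxaden or clodinafop in microsomes, yet oxidize a little in intact yeast. Longer exposure might explain it, but that's untested. I suspect ryegrass enzymes could do likewise, and we'd drop real metabolizers. Cells aren't universally better, since they can miss nicosulfuron turnover, for which microsomes come first.

So the plan needs two additions. I'll seek a known pinoxaden oxidizer as the positive control in each format. Until microsomes are validated for pinoxaden, I'll also retest every negative by feeding induced cultures for 24 hours, comparing supernatants with empty-vector yeast by LC–MS. Good expression won't exempt any enzyme from that retest.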